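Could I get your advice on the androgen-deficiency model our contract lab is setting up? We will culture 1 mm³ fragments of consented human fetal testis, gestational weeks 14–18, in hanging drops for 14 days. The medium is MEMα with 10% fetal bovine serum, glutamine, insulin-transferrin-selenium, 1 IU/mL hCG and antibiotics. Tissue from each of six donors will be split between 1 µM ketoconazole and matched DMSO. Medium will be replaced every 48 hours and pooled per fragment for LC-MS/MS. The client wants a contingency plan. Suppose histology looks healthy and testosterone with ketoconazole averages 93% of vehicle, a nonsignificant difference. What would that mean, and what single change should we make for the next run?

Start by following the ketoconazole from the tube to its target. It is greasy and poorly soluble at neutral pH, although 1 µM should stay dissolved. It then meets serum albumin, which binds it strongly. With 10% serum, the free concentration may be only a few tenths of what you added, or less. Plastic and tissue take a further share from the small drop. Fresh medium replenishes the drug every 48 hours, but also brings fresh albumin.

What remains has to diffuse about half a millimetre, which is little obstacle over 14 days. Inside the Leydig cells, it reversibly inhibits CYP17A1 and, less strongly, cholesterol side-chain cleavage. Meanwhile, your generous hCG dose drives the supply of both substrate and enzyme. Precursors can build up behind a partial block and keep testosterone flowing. Would your controls still make enough testosterone if you took the hCG away? If so, you are opposing your own inhibitor for no gain. Physiology can't answer this, since these cells normally receive gonadotropin and might plausibly fade without it. The answer has only come from limited experimental work: at this age, fragments in serum-containing medium tend to release ample testosterone into a 14-day pool without added hCG. Under those conditions, 1 µM ketoconazole typically cuts it by around a third, despite albumin binding.

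That makes removing hCG a better first move than a tenfold dose increase, which can damage the cords. It doesn't prove that hCG is responsible. Support for masking is slim, and laboratories have had mixed results. Your healthy histology shows survival, but says nothing about how the testis tolerates androgen loss.

I would tell the client that deficiency was not achieved, with masking by hCG the leading suspect. Repeat at 1 µM with hCG left out of both vehicle and drug media. As this may not hold in your lab, check for a within-donor fall in testosterone before relying on the model.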